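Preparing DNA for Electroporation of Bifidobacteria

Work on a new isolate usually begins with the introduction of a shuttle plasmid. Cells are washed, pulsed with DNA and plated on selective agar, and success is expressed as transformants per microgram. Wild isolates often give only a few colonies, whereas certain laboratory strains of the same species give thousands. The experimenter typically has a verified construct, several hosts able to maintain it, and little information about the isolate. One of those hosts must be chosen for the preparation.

The customary choice is a cooperative relative, but its methylation need not give even partial protection. Restriction systems vary within species, so its marks may miss the recipient's sites while possibly attracting enzymes that cut methylated DNA. Such plasmid can perform worse than unmethylated DNA, although how often is unknown.

Prefer a restriction-deficient derivative of the recipient that retains its methylation. Failing that, retransform the construct into dam⁻ dcm⁻ E. coli and purify it there, since ordinary cloning strains also methylate DNA. Reserve other bifidobacteria for cases where methylome data or side-by-side transformation establish compatibility.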